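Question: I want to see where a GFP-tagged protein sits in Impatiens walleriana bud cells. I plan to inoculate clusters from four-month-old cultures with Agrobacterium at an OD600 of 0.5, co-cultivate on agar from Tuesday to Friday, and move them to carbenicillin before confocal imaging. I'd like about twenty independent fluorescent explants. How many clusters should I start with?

Best answer: Your number depends on a success rate, and that rate depends on a routine interval that may not fit your material. Stopping a slow process at a fast one's finishing time captures only a fraction of what it can do. Bacillus cells, for example, mount a stress response to one compound within tens of minutes and to another over hours, so sampling both early misses most of the second.

Your early sample is the Friday transfer. Three days will give very few positives, and you could end up inoculating huge numbers or deciding that the fusion isn't expressed.

Fix the duration first. Impatiens bud clusters transform well only with six or seven days of co-culture, though the reason hasn't been established. Run from Tuesday to Monday, in darkness at 24°C. Swap the agar for filter paper dampened with only about 40 µL of inoculation medium per dish of ten clusters, which holds back overgrowth for up to ten days. You can then budget for roughly 30% of explants expressing GFP, so seventy clusters would give about twenty. That rate rests on limited evidence and your fusion may be dimmer, so start with a hundred, in ten dishes, and give them all the full six days.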